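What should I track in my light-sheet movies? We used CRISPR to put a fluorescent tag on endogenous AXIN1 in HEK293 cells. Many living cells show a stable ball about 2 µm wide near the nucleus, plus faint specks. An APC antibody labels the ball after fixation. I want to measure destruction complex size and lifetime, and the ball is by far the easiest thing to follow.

Find out what the ball is before tracking it. A knock-in avoids overexpression, but HEK293 cells still make adenoviral E1B-55k, which can pack AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate. One per cell, spanning 1–4 µm, is typical. You could be measuring that aggregate's lifetime.

Some labs see mostly diffuse signal in engineered derivatives, and AXIN1 can sit near the nucleus for other reasons, so test your clone directly. Fix cells after filming, stain E1B-55k, and relocate them. Build a three-dimensional mask, using E1B-55k-negative cells for the cutoff and your resolution and alignment error for the margin. Fill its interior, or AXIN1 inside the shell could escape classification. This approach has not been benchmarked, so inspect the matches.

Report tracks ending in the mask as their own class, and retune speck detection without them. Then film cells given either of two E1B-55k siRNAs or a control, with an immunoblot around 72 hours. Treat the specks as candidates, and reproduce any lifetime claim in cells lacking E1B-55k.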